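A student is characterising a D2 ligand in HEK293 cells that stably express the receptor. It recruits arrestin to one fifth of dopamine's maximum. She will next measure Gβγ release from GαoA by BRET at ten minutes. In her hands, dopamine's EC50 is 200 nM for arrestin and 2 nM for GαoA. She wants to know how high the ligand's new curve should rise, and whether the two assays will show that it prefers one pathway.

The BRET signal arises in two saturable stages: ligand occupies receptors, and occupied receptors activate a limited pool of G protein.

1. At concentration A, the amount of occupied receptor is AR = Rt·A/(A + KA), where Rt is total receptor and KA is the functional dissociation constant.

2. The fractional response is AR^n/(AR^n + KE^n), where KE is the amount giving half the system's response and n is a slope factor.

3. Defining efficacy as τ = Rt/KE and substituting gives the operational model, with system maximum Em:

   Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

4. For n = 1, the fractional plateau is τ/(1 + τ) and EC50 is KA/(1 + τ). If dopamine nearly fills the arrestin range, the ligand's plateau of one fifth implies a τ near 0.25.

5. If KA is similar across assays, dopamine's hundredfold potency gain implies at least a hundredfold rise in τ. An unbiased ligand shares that rise, taking τ to about 25 and its plateau to 96%. She should therefore predict 95 to 100% of dopamine. A moderate upward adjustment from one fifth would miss by tens of points. The ligand's EC50 shifts less than dopamine's, about twentyfold here.

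6. Efficacies of 25 and 250 give plateaus less than four points apart. She must therefore rank efficacy with arrestin or Gαi1, matching read times and controlling GRK2.

7. The ratio τ/KA remains measurable at the ceiling. She should titrate to about 10 µM and fit each pathway globally, sharing Em and n. She then calculates Δlog(τ/KA) as ligand minus dopamine, which cancels the system's amplification. Only a significant difference between pathways supports bias, and it should be checked with a second G protein. An undetectable response leaves bias unquantified.

Labs do not all find this much reserve. She can check hers with aripiprazole, which should match dopamine if the GαoA readout saturates as predicted.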